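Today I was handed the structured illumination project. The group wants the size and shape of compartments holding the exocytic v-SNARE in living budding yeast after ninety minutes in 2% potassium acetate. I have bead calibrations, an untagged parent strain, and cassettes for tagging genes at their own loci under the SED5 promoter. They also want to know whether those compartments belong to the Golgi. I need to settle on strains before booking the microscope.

My default would be GFP-Snc1 with Sec7, but at this expression level Snc1 will be diffuse in nearly all starved cells. Finer resolution cannot outline a compartment that the label does not pick out, and doubling the GFP will not help. Sec7 would need validating too, because it is peripheral and starvation strips some such proteins from the Golgi.

So I need a single N-terminal GFP on Snc2, which should remain bright on a few enlarged puncta. Its mCherry fusion is dim, so red goes on the landmark. I will put three mCherry copies on the C-terminus of Drs2, an integral protein of the trans-Golgi network.

I will inspect growing cells, then tally starved cells with foci in each channel before measuring overlap or shape. These compartments change quickly, so I want complete stacks about every ten seconds. I must see for myself that Snc2 and Drs2 coincide. Since the evidence covers just one background, I will also build the Snc1 version and compare the two by ordinary widefield imaging first.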